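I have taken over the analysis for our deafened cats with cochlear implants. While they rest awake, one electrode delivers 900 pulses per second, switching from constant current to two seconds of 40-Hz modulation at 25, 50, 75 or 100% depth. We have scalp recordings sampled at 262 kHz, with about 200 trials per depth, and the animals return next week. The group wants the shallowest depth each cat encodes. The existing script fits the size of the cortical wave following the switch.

The script assumes that this wave fades in step with encoding. In human implant users it usually disappears below full depth while neurons still follow the envelope. If cats are similar, I would be fitting one response and three noise values, and getting inflated or indeterminate thresholds. I will make the 40-Hz steady-state response in the same trials my main measure.

1. I will inspect the raw traces to confirm that each pulse's artifact ends before the next pulse.

2. I will use the electrode behind the ear opposite the implant, referenced to the vertex. Before any filtering, I will draw a straight line from 100 µs before each pulse to 900 µs after it.

3. I must show that what survives is neural, since the artifact also repeats at 40 Hz. Next week I will record five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regressing unwrapped lag in degrees on frequency and dividing the slope by 360 gives latency in seconds. Humans give 30–50 ms. Cats may differ, but a value near zero indicates artifact. Phase should also agree across depths without sticking at 0° or 180°. I will mark contaminated animals unmeasurable.

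4. I will extract the two-second modulated segments, each holding 80 cycles, remove the 5% with the greatest peak-to-peak values, and compute their 40-Hz Fourier coefficients.

5. Using the mean m and covariance S of the real and imaginary parts, I will calculate T² = N·mᵀS⁻¹m for N segments. A response requires p < 0.05 for F = (N−2)T²/[2(N−1)], with 2 and N−2 degrees of freedom. Random halves should agree.

6. I will report the shallowest significant depth as an upper bound, with noise as SD/√N, and flag failures at greater depths. I will not extrapolate amplitudes, which may grow little with depth.

The support for this is thin and comes from adult humans, so I will tabulate both responses for each cat. Finding neither would not prove that encoding is absent.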